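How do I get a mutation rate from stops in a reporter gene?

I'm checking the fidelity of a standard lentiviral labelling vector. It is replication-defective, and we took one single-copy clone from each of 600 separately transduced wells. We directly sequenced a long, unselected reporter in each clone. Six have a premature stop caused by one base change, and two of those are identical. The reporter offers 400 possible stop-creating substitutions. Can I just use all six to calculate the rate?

The usual approach counts every stop-bearing genome as a new mutation, and its weakness is that some may be copies of an earlier one. That happens during ongoing infection, where defective genomes can persist, probably helped by intact genomes in the same cell. There, identical stops within a host generally count once.

Your vector, however, goes through only one cycle, and each clone came from its own transduction. No sequenced provirus can descend from another, and there were no further rounds in which a stop could spread. Count all six, including the matching pair.

1. Screen for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If the producer cells edited the vector, give those target sites their own rate. The figures below assume they did not.

2. Confirm each stop against the sequence-verified vector plasmid, recording its well, position and substitution. Six confirmed stops give N = 6.

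3. Include every scored clone in the denominator, even those with identical sequences. This gives T = 600 × 400 = 240,000 opportunities.

4. Calculate μ = 3N/T, which is 7.5 × 10⁻⁵ per nucleotide for the cycle. The factor of three assumes that the three alternative bases are equally likely.

5. Add an exact Poisson interval. The 95% limits for six events are about 2.2 and 13.1, corresponding to roughly 2.8 × 10⁻⁵ and 1.6 × 10⁻⁴.

6. Report the positions, including the repeat. Equal rates would give about 400 × (600 × 599/2) × (μ/3)², or 0.045, matching pairs. Real sites differ in mutability, which makes matches more likely, but it is sensible to recheck those two traces and sample identities.

Describe the result as the error rate of the whole vector cycle, since it includes transcription in the producer cells as well as reverse transcription. Your main uncertainty is the small number of events.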